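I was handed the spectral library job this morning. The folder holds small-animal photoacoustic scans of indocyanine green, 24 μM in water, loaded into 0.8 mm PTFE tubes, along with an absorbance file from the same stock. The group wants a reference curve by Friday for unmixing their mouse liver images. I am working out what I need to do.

The usual first move is to circle the tube and export its mean. But this dye binds PTFE, apparently aggregating, so I could be exporting a curve some 20 nm redward of the cuvette's, with unusually similar band heights. That estimate is too uncertain to subtract.

I'll rescan beside absorbance-matched copper and nickel sulfate in identical tubes and see whether only the dye forms a ring. After background subtraction, I'll multiply whole-tube signals by A_copper/S_copper, copper's absorbance over its signal. If nickel fits its cuvette trace and the ringed dye doesn't, that curve stays out of our library.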